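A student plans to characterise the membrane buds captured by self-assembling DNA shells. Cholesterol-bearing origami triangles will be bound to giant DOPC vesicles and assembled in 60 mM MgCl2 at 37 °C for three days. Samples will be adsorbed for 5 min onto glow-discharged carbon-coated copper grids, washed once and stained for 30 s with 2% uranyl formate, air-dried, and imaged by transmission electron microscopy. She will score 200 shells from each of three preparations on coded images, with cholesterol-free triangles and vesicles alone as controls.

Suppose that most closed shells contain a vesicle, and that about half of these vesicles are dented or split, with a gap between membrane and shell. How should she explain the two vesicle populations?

My first temptation is to read these as two outcomes of budding, with some vesicles filling their shells and others torn or detached during closure. But I need to ask what happens between the tube and the image. A DOPC vesicle is a fluid, water-filled bag, whereas its origami shell is comparatively stiff. Washing and staining abruptly change the osmotic conditions, uranyl ions bind the lipid headgroups, and drying removes the water that holds the bag open. I would expect the vesicle to crumple or rupture while the shell keeps more of its outline, leaving just this sort of gap.

Could that affect half the particles? I think it easily could. Losing roughly a quarter of the internal volume would leave an obvious dent, and air-drying is far harsher than that. Local differences in stain depth and drying rate could spare one vesicle and collapse its neighbour. By contrast, a split fluid bilayer has costly exposed edges and should reseal quickly in solution, so it is unlikely to persist through a long incubation.

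I also wonder whether some buds really are too small for their shells. That is possible, but I would expect smooth, rounded vesicles, probably held against one side by their anchors. Her controls cannot settle the matter, because neither contains a vesicle tethered inside a cage. Coded scoring across three preparations would simply measure the same damage reproducibly.

So I would explain the two appearances as most likely one population of enclosed vesicles, about half of which were damaged by staining and drying. She can report that most closed shells contain membrane, but should not infer two budding pathways or a 50% failure rate. She should examine the same preparations by cryo-electron microscopy, vitrified unstained in their assembly buffer. I expect mostly intact, rounded vesicles following the shell interior, and only deformations that persist there would need a mechanistic explanation.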